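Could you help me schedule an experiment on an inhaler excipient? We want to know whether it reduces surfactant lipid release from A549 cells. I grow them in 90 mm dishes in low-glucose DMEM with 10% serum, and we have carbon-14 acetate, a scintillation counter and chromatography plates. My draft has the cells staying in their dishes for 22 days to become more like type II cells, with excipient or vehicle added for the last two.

Move the exposure to days 5–7 and harvest on day 7, when secretion per unit protein is near its peak. By day 22, expect weak secretion, little phosphatidylglycerol synthesis and roughly a third of the cells dead or dying, even with feeding. Membrane lipid from those cells could hide an inhibitory effect.

Seed about 200,000 cells per dish and feed every two to four days. On day 5, change to serum-free medium with 0.5 µCi/mL carbon-14 acetate, plus excipient or vehicle. Collect medium and cells 48 hours later. Extract and count the medium lipids, then calculate secretion as counts per millilitre times medium volume, divided by cell protein. Check the result per cell too, and separate the cellular lipids by thin-layer chromatography.

Stain unlabelled parallel cultures from both arms with annexin V and propidium iodide. Slower growth, stored lipid and surfactant protein A would not justify waiting longer, since failing cultures show all three.

The exact peak rests on limited evidence, so compare days 4, 7 and 10 if you change density or medium.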